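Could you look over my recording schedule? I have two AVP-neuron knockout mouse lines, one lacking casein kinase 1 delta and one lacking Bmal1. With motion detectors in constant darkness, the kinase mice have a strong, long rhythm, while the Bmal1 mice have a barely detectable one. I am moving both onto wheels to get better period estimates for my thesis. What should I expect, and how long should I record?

Your kinase mice should show much the same lengthening as before, a little under an hour, because robust rhythms tend to agree across assays. Do not count on better Bmal1 records. Their running will probably start out split and slow, and most will lose the rhythm around days 10–20.

Keep both lines and their littermates in darkness for 28 days. Apply chi-square periodograms to each animal's first and last weeks separately, since pooling can hide a late collapse. Report how many are rhythmic in each week, date any collapse from the actogram, and quote periods only for windows with a rhythm. Verify that controls pass on a week's data and that mutants keep running.

Leave the detectors on, and house some mice without wheels if possible. That helps separate a running-specific defect from effects of wheel access or extended darkness. Compare lines only within one assay and window.

This forecast rests on little evidence and not every lab sees it, so confirm it in your first batch.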